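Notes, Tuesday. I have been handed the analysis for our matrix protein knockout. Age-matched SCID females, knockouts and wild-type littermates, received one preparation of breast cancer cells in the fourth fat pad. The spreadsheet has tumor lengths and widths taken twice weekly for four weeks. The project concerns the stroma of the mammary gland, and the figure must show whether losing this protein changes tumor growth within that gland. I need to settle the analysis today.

The standard approach is to compare genotypes at a single site, and its weakness is that a null there can be mistaken for a null everywhere. A host effect can appear in the fat pad and be undetectable in the flank, or the reverse. I would need both sites if we were asking whether this protein matters to tumors generally, or choosing hosts for flank work.

Our question, though, is about the mammary gland itself, and that is where these tumors grew. No flank result could change the answer, so I will go ahead with the data as they are.

I will calculate each volume as length × width²/2 and fit log volume against genotype, time and their interaction, with mouse as a random effect. I will check the records for ulceration, particularly above roughly 500 mm³. The figure will show the growth curves and the knockout-to-wild-type ratio with its confidence interval. Whichever way it comes out, the legend will describe fat pad growth at this dose over four weeks.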